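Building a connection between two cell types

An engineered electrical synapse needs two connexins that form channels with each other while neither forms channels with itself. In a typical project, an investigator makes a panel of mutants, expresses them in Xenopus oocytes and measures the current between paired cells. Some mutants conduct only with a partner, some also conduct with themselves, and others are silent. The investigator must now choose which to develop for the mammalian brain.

A connexin's apparent selectivity can depend on the cell expressing it. A variant may couple with itself in oocytes yet show no detectable self-coupling in mammalian cells or animals. Discarding every oocyte positive can therefore waste a usable protein. The cause is unknown, and the evidence is limited to one variant, so other positives may well carry over. Use oocytes to describe gating and rectification, and settle selectivity in mammalian cells before redesigning anything.

Begin with docking. Transfect separate HEK293FT populations with green or far-red connexin fusions and plate them together. Cells internalize docked junctions and so acquire their neighbour's colour. By flow cytometry, exclude doublets and calculate 100 × dual-labelled cells / transfected cells. Test each variant against itself, its partner, Cx36 and Cx43 in about six replicates. Expect roughly 1–3% for incompatible pairs and 12–25% for compatible ones, but judge against your own incompatible controls. Confirm membrane localization, since a protein trapped inside the cell also scores low.

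Next, measure function by dual patch clamp in cells lacking Cx43 and Cx45, whose currents could otherwise hide added coupling. Start with about ten pairs per condition, holding at −45 mV and stepping one cell from −160 to +70 mV. Compare junctional current at the largest voltage difference with untransfected knockout pairs, using rank-sum tests corrected for multiple comparisons.

Advance partners that couple together while both self-pairings remain at background, even when oocytes disagree. The uncertainty must exclude leakage large enough to affect the circuit. Redesign when unwanted coupling persists in mammalian cells.

Finally, express each variant on both sides of the circuit and compare physiology and behaviour with untreated and intended-pair animals. Only the intended pair should have an effect. Indirect readouts can miss weak coupling, so record from same-variant neighbours when it matters. Docking assays also leave coassembly with native Cx36 unresolved.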